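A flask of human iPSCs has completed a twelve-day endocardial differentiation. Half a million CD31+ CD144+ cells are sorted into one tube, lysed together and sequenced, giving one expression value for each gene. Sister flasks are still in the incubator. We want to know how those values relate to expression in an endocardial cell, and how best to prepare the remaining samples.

Every cell in the tube contributes RNA, and both sorting markers are common to vascular and endocardial endothelium. If a fraction f is vascular and RNA content per cell is similar, the measurement is M ≈ (1 − f)E + fV, where E and V are the endocardial and vascular levels.

Dividing by E gives M/E ≈ 1 + f(V/E − 1). Suppose f is 0.25. A gene ninefold higher in vascular cells then reads threefold too high, while an exclusively endocardial gene loses a quarter of its signal.

Recovering E therefore requires shrinking f without discarding part of the endocardium. The rejection marker must be vascular, which gives CLDN5. The selection marker must span chamber and valve, which gives LEPR and eliminates NPR3, since valve endothelium lacks it.

It follows that we should sort live CD144+ LEPR+ CLDN5− singlets. Intact membranes require antibodies to extracellular epitopes, checked on a vascular control. The CLDN5+ share of CD144+ cells estimates f for each batch. Transcriptome-wide purity is unconfirmed, so test for endocardial ADGRG6 enrichment and vascular PDGFB depletion by qPCR.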